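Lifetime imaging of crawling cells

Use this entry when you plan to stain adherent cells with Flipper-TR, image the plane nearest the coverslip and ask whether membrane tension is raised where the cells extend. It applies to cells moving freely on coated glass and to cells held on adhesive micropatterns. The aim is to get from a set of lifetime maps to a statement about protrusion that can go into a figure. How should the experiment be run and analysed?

Measure how lifetime changes with distance from the edge. A peak at the outline is insufficient, because cells on glass have a 1–2 µm high-lifetime rim that occurs at retracting edges (U2OS, RPE1) and survives actin arrest (micropatterned HeLa). It probably reflects higher-lifetime membrane curving up through the optical slice.

1. Leave 10 min between images. This avoids phototoxic arrest of actin.
2. Classify edges as protruding or retracting if they move faster than 0.2 µm/min. Retracting edges show what an outline looks like without protrusion.
3. Profile at least 10 µm inward from both classes. Protruding U2OS and RPE1 edges give a roughly linear decline over about that distance, which an edge-minus-centre value cannot separate from the rim.
4. Treat with 1 µM latrunculin A for 30 min and repeat in cells that remain spread. A narrow peak found at both edges that persists is not evidence of protrusive tension. A longer slope that is lost depends on actin.
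5. Fit slopes beyond the rim, using its width in arrested cells or a 2 µm exclusion. This keeps the rim out of the fit, at the cost of any real signal within it.
6. On micropatterns, you can also subtract the mean map of shape-matched cells given 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632 together for 30 min. Keep the raw maps, because some rim can remain, and do not assume that this works for freely migrating cells.
7. Calibrate before converting lifetime to tension, since lipid composition can reverse the relationship in model bilayers.
8. Do not take a flat profile as absence of protrusion. Long gradients are clearest in persistently migrating adherent lines and are absent in non-adherent, bleb-driven HeLa.

Where retracting and arrested edges are flat, report the raw profile. Where they show a rim, base the figure on the gradient beyond it.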